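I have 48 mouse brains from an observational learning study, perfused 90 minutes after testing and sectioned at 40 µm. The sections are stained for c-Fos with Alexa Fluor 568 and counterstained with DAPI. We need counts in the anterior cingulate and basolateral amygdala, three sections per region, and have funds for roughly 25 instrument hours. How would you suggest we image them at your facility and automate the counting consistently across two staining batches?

I'd use a widefield slide scanner with a 10x objective, image just the regions you need, and count in QuPath. You have 288 sections to cover, counting each region separately, so 25 hours allows about five minutes each. Aim for three to four minutes, including both hemispheres, leaving time for setup and rescans.

- Spend the first two hours testing bright and dim slides from both batches. Set exposure so the brightest nuclei don't saturate, then keep it fixed.
- Collect DAPI and Alexa 568 in three to five planes about 5 µm apart, with flat-field correction, and project every stack identically. Mix groups and batches across sessions.
- Outline regions on DAPI, blind to group, at matched atlas levels. Roughly 1.1 to 0.5 mm anterior to bregma suits the cingulate, and 1.2 to 1.8 mm posterior suits the amygdala.
- Detect nuclei directly in the c-Fos channel, because DAPI nuclei overlap heavily at this thickness. Start with background subtraction and a size range of about 25 to 150 µm², or try StarDist if touching nuclei merge.
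- Use one threshold rule for both batches, such as a fixed number of standard deviations above local background. Check it against blind manual counts in about 20 images spanning batches and groups, then lock the script.

Report cells per mm², averaged to one value per region per mouse, and include batch in the statistical model. Check now that every group appears in both batches. If group and batch coincide, normalization can't separate them, and you'll need to stain spare sections together.

If haze prevents reliable detection, switch to a spinning disk confocal at 20x, with one consistently placed field per region per hemisphere. A point scanner also works, but full tiled stacks would probably exceed your budget. Run the analysis on your own computer to save instrument hours.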